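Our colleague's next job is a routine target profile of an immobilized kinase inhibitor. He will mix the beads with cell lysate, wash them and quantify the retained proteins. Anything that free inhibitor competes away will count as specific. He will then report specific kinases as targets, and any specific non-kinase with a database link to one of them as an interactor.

Beads bearing chemically unrelated kinase inhibitors can enrich BRD2, BRD3 and BRD4 together, and some do so by binding a bromodomain. In HL60 extracts, these BET proteins dominate LY294002 beads, and that ligand binds the first bromodomain of BRD4 directly. For ligands such as VI16743, enrichment is less certain and the route is unsettled.

His sorting rule would turn such a target into an interactor simply because BRD4 is linked to CDK9. Free inhibitor cannot correct the mistake, since it removes both targets and their partners.

If the trio appears, he should split one lysate four ways: ligand-free beads, and inhibitor beads with vehicle, saturating JQ1 or MgATP. He should blot each for BRD4, BRD2 and the suspected kinase. Direct binding is supported when the BET proteins exceed background, disappear with JQ1 while the kinase remains, and remain when MgATP displaces the kinase.

I would approve the plan with one amendment. Co-enriched BET proteins go into the report as putative direct binders, with indirect capture left open, until those competitions are read.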